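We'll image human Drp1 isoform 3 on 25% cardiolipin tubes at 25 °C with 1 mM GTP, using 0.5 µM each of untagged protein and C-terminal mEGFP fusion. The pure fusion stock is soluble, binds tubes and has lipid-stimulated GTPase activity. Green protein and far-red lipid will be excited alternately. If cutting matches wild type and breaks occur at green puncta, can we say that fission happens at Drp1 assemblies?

Bleed-through is the usual concern with coincident signals, but alternating excitation of such well-separated colors takes care of it.

Your design resembles one in which normal molecules do the job while a dead tracer gets the credit. Drp1 is vulnerable to this: Alexa 488 maleimide or GFP can disable it, leaving working scaffolds dark. Outcomes differ across labs, so each probe needs checking alone.

For that to happen, though, the tracer must be unable to participate. Yours binds and responds to lipid without any untagged protein present, and you're using a ratio and conditions in which this fusion works. Go ahead, and if the breaks fall at puncta, report that fission occurs at Drp1 assemblies.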